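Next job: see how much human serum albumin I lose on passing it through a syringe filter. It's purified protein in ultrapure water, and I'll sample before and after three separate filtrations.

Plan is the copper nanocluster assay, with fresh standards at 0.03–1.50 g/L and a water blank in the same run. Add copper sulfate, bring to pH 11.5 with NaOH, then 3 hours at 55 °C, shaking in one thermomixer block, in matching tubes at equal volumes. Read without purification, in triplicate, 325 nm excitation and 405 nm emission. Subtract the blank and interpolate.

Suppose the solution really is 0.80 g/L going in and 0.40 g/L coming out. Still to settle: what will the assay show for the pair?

The assay should show about 0.80 g/L before filtration and about 0.40 g/L after, so a loss of 0.40 g/L, or 50%, within ordinary replicate scatter. If the calibration is straight and passes near the origin, the filtered sample will give roughly half the blank-subtracted fluorescence of the unfiltered one.

Albumin templates the nanoclusters, so with the same copper and alkali in every tube, the 405 nm signal follows the amount of protein. Both concentrations sit comfortably inside the 0.03–1.50 g/L standards, so neither needs dilution or extrapolation. The samples are purified albumin in water, with no other proteins to contribute signal, and the standards are a good match for them.

Does reading without purification matter? Leftover copper species and the protein itself could absorb some of the 325 nm light or add background. To distort the result, though, they would have to behave differently in a sample and in a standard of the same albumin concentration. Here those tubes have essentially the same contents. The blank removes the reagent background, and any concentration-dependent absorption is already built into the standard curve, so there is no need for a clean-up step. Likewise, all tubes share one block, volume and 3 hour incubation, so the reaction will have progressed equally in samples and their matching standards.

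For the working, I'll average the triplicates, subtract the water blank and interpolate each sample. Then I'll calculate the loss for each filtration as 100 × (before − after)/before, and report the mean and standard deviation of the three. The triplicates show how precise the reading is, while the three filtrations show how consistent the filter loss is.

Expected entry: 0.80 g/L in, 0.40 g/L out, and about half the albumin lost on this filter at this volume and concentration. The plan can go ahead as written.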